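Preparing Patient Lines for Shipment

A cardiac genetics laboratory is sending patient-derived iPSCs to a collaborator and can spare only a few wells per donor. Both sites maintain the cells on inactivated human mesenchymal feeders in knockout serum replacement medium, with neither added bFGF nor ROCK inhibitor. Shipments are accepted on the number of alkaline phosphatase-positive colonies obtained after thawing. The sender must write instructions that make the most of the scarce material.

Most workers would first freeze collagenase clumps and advise the recipient to supplement with bFGF. Under these conditions, both choices can lose colonies. Complete dissociation with Accutase tends to give better recovery, plausibly because the many additional starting units offset their fragility. Added bFGF impairs that recovery, and even in unfrozen embryonic cells a routine dose can cost half or more of single-cell colonies.

Treat each PBS-rinsed well with 1 ml Accutase at 37°C until colonies separate readily. Triturate gently, dilute with about 4 ml medium, strain, and count. Centrifuge at about 200 × g for five minutes and freeze each well in one vial by the standard DMSO procedure. Instruct the recipient to use fresh mesenchymal feeders, omit bFGF throughout recovery, and verify karyotype and pluripotency markers.

Because supporting data are few, validate before shipping. Freeze paired wells by both methods, thaw in triplicate, and score undifferentiated positive colonies at about day 12. Divide each mean by the share of the original well plated. The advantage should not be assumed for mouse feeders or feeder-free culture.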